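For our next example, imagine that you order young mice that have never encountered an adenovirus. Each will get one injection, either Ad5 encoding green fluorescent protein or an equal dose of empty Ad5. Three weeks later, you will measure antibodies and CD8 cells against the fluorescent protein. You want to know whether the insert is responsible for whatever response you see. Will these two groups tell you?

They will. Empty Ad5 causes trouble when it precedes an Ad5 vaccine and is treated as though it were no prime at all. In mice it usually dampens the later response, inflating the prime's apparent total benefit. There, you would compare against buffer-first animals and check the vector's effect yourself, since labs' results vary.

But count the injections here. Each naive mouse gets one, so no earlier exposure can alter its response. The groups differ only in the insert. Use the empty vector as your control, and compare them directly.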